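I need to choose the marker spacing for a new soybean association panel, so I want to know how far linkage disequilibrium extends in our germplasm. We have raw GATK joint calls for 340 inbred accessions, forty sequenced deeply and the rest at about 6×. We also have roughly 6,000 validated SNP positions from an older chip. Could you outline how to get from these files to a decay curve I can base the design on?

Your curve depends on which SNPs you accept. False calls correlate poorly with their neighbors, so they make linkage disequilibrium (LD) appear to decay faster and could lead you to buy more markers than you need.

I would use variant quality score recalibration (VQSR), but first screen the chip sites in your own calls. Validation says nothing about how well your reads map there. Poorly measured markers mislead the model, and a high-sensitivity tranche lowers its threshold to retain them. Adding good training sites will not fix that while the bad ones remain in truth.

1. Select the records at chip positions from the raw joint VCF, preserving their annotations.
2. Exclude every record with QD < 2, FS > 60, MQ < 40 or SOR > 3. Plot the annotations to confirm that these limits suit your data, and count the retained sites.
3. Supply that subset to VariantRecalibrator with training=true and truth=true. The prior is Q = −10 log10(1 − p), or about 13 for 95% confidence.
4. Fit the model on the raw callset, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
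5. Run ApplyVQSR at 99.9% sensitivity.
6. Build a benchmark from your forty deep accessions. Keep hard-filtered SNPs with no missing genotypes, a minor allele count of at least two and heterozygosity no higher than 20%.
7. Make two comparison sets, one by hard filtering and one by VQSR with the whole chip list. Remove SNPs shared by all three methods, which would conceal their differences.
8. Compare each remainder with the benchmark in the same accessions. Blurred principal component clusters or faster LD decay suggest errors. If your screened run shows them, try a stricter tranche.
9. Estimate your final curve from the complete accepted set.

The evidence for this approach is narrow, and the benchmark is itself filtered, so agreement is reassuring without being proof. If your accessions are extremely divergent, ordinary hard filtering may do just as well.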